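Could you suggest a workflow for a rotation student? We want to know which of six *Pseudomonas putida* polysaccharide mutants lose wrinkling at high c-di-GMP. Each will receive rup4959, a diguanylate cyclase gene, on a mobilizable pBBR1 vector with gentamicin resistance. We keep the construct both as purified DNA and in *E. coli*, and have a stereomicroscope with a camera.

The comparison assumes that every strain ends up with the same working construct, although all you select for is its marker. DNA that changes on the way in can keep the marker and lose its function, and the loss is then credited to the recipient. Your student could get a resistant, PCR-positive clone with no activity from the added cyclase, see smooth colonies, and decide that a dispensable polysaccharide is essential.

That makes the delivery route important. Electroporation reportedly rearranges pBBR1 plasmids carrying rup4959, while conjugation does not. The evidence is thin and the cause unknown, but triparental mating is cheap, so leave the purified DNA in the freezer.

Grow the recipient overnight at 30°C, and the donor and a pRK600 helper at 37°C. Include wild-type and empty-vector matings. Combine 0.75 mL of each culture, pellet, rinse and resuspend in 50 µL LB. Spot on a 0.45 µm filter on nonselective LB agar overnight at 30°C. Resuspend in 10 mL M9 and plate dilutions on gentamicin (50 µg/mL) with nitrofurantoin (100 µg/mL).

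Streak at least 50 exconjugants per strain and record the proportion wrinkled after 48 hours. For any smooth strain, compare its plasmid with the original, cure it, reintroduce the plasmid by mating and score 50 more. Assign the phenotype to the gene only if smoothness persists and complementation reverses it.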